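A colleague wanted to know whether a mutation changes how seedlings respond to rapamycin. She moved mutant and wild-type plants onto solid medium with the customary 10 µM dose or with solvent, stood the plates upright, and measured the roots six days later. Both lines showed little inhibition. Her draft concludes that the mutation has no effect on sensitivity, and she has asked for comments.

The conclusion is premature, because the measurement assumes that rapamycin worked for all six days. At this dose on solid medium, roots can regain their normal pace within 48 hours, possibly because the drug precipitates. Most of the length she measured may therefore have formed after inhibition ended, hiding a real difference between the lines. This behaviour is not widely documented and may vary with medium and genotype, so she needs her own time course.

She should repeat the assay, marking every tip at transfer and at the same hour each day. Each day's mean treated growth should be divided by the mean growth of the same line on solvent over those same 24 hours. A ratio moving back to 1 signals recovery.

She should then compare both lines in one window while the drug still acts, ideally chosen from a pilot and probably the first two days. The appropriate test is the line-by-treatment interaction on log growth, accounting for plate. The revised draft should show the whole curve and state when each line recovered.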